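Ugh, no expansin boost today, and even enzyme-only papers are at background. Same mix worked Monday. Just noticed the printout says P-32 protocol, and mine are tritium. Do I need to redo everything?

Probably not. A P-32 window can miss nearly all of tritium's weak signal, which would explain why everything is at background. Counting doesn't use up the samples, so recount the same vials on the tritium protocol, alongside a blank and one of Monday's vials or a tritium standard.

- If the counts return, use the new readings and discard the P-32 numbers, which can't be converted.
- If the known vial also reads background, check the counter settings.
- If only today's papers stay low, check that they have scintillant, then count a little reaction mix. If the label is there, repeat a few enzyme-only papers with fresh enzyme before redoing the set.

Check the rack's protocol flag first, or the counter may pick P-32 again.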